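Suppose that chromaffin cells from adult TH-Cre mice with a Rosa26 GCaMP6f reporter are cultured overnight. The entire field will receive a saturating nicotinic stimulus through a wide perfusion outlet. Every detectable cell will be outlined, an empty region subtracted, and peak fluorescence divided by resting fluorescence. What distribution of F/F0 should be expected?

Unequal dosing is an unlikely source of spread, because the whole field receives a saturating stimulus.

The weaker point is a blank that contains none of the specimen. Whatever the specimen itself emits or absorbs then gets assigned to the target. Thus bacteria that lighten a coloured broth can seem not to grow when read against uninoculated medium. Here the empty region omits cellular autofluorescence, which probably pads the baseline of sensor-poor cells and makes them look like weak responders.

Expect that there may be two groups, because TH-Cre expression is patchy even with Rosa26, and F/F0 does not reliably cancel it. Barely fluorescent cells can reach about 2 while bright ones reach about 15, though the evidence is limited. Plot amplitude against resting brightness. If the small responders are dim with normal kinetics, suspect weak expression and report them separately. For more even labeling, consider Sox10-Cre.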